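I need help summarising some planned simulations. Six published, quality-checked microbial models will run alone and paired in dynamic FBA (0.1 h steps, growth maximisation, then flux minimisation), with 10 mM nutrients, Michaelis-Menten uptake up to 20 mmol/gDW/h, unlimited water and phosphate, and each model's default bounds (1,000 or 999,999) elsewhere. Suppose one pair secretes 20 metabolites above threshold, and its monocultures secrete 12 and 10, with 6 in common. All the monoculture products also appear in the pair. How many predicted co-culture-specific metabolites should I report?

At each 0.1 h step, a simulated cell takes up what the medium allows, maximises growth and then uses the smallest total flux that achieves it. In the pair, it also encounters its partner's products and faster nutrient depletion, either of which can change what it secretes.

The differing default bounds could matter if a cell reached a ceiling of 1,000 that its partner did not share. However, with uptake capped at 20 mmol/gDW/h, internal fluxes should be roughly tens to a few hundred, and they fall as nutrients run out. Unlimited water and phosphate supply no usable energy by themselves in sound models, while flux minimisation removes pointless loops that might otherwise reach the bounds. Each model also keeps the same bounds alone and paired. These placeholders are therefore very unlikely to change the count.

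Together, the monocultures secrete 12 + 10 − 6 = 16 distinct metabolites. All 16 appear among the pair's 20, so the number to report is four predicted co-culture-specific metabolites, for this medium and secretion threshold.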